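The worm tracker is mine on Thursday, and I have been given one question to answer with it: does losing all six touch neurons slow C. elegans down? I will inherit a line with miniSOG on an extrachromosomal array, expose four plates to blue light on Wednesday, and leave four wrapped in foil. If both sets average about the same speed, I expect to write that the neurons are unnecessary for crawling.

I need to know whether the foil-wrapped worms are healthy. Touch-neuron miniSOG carriers can crawl poorly with no illumination, so my two sets could match because both are impaired. Only one strain underlies that warning, and labs' results conflict, so I'll check this line myself. I'll record dark carriers, array-free siblings and wild type as undisturbed hermaphrodites on food, where losing touch shows most clearly. Matching speeds let me proceed, with lit noncarriers controlling for light. If dark carriers fall behind either group, I'll request another line before writing any conclusion.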